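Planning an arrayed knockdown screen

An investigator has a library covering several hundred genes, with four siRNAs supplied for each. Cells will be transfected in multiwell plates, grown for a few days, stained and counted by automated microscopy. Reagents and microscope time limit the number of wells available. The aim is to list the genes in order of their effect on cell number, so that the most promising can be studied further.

For a ranking, put each gene's four siRNAs together in one well. Screening them separately and taking the mean uses four times as many wells per replicate, and the scores may be no more reproducible.

The reason to economize here is that the largest error belongs to the sequences. Every siRNA represses some unintended transcripts, and it does so each time it is used. Repeats of one reagent therefore tend to agree well, while different siRNAs against one gene often barely agree. A pool probably dilutes each member's side effects while all four act on the intended transcript.

1. Mix the four equally at the total concentration used for one siRNA, such as 5 nM each for 20 nM.
2. Perform two independent replicates and compare them for quality control. If they agree well, more will add little.
3. Transform each count to y = log2(count + 1).
4. Calculate z = (y − median)/(1.4826 × MAD), taking the median and the median absolute deviation (MAD) over that plate's library wells. This assumes that most genes have little effect.
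5. Average the two z values for each gene and sort the genes.
6. Use the remaining wells for different sequences, one per well, beginning with the strongest candidates. Matching duplicates do not validate a gene, because an off-target hit also repeats.

Support for pooling comes from a narrow range of cells and reagents, and concerns agreement between libraries rather than true hits. Some laboratories find singles better. To check locally, screen a subset of genes in both formats with equal replication, and correlate each set of scores with the average of independent siRNAs from another vendor. Expect low correlations, bootstrap over genes to judge their difference, and retain pools unless singles are clearly ahead. Separate wells remain necessary whenever individual sequences must be interpreted, as in seed analysis.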